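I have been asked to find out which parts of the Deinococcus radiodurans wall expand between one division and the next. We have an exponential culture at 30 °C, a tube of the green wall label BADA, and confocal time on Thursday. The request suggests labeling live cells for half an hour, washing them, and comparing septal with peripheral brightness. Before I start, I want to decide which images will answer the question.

I should add Nile Red and measure lengths across a chase. In this species, such a BADA pulse labels the outer wall but leaves even growing septa essentially dark, so brightness would mislead me. After washing, I will confirm that septa are red-only, then image again one doubling later. Using newly separated pairs both times, I will compare the starting green wall and red-only septum with the corresponding stretches around a daughter pair's exterior, excluding its new septum. Provided the label stays put, longer green stretches mean peripheral growth, and longer red-only stretches mean that septum-derived wall expanded.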